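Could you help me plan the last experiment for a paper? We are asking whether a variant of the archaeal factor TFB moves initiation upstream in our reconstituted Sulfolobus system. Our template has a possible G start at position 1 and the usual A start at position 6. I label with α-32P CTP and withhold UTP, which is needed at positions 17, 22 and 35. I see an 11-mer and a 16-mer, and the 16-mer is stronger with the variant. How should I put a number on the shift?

Establish that the start has moved before you quantify it. Your starts are five positions apart, and so are your first two stops. An A-initiated chain that leaks past 17 and halts before 22 is also a 16-mer, so more leakage would look just like your proposed shift.

1. With each TFB, run a reaction labeled only with γ-32P ATP. Radioactivity in the 16-mer then reveals RNA from the usual start. Leave out any phosphatase step, and use an inactive-polymerase control to catch kinase activity.

2. Measure the 16-mer to 11-mer ratio, r, separately for each factor, because the preparations may differ in leakage.

3. Under the same conditions with labeled CTP, divide the 11-mer signal by its C count to obtain S. Calculate downstream RNA as D = S(1 + r) and upstream RNA as U = (16-mer signal − rSn)/m. Here n and m are the C counts of the read-through and upstream 16-mers.

4. Compare U/(U + D) between factors, assuming similar turnover and negligible passage beyond 22.

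A γ-32P GTP reaction can add direct evidence for position 1, although it cannot exclude a mixed band. For now, each apparent upstream share is only a maximum.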